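Seeing fluorine-18 attached to an amino acid ester, one might declare the labelling a success. Yet the hot, basic mixture can also turn much of the compound into its mirror image. Choosing a neutral salt helps little, probably because it flushes base from the fluoride-trapping cartridge. Bulky protecting groups work better, probably by shielding the vulnerable spot.

The broader point is that conditions chosen for one transformation can drive another, and the unwanted product may pass the routine tests.

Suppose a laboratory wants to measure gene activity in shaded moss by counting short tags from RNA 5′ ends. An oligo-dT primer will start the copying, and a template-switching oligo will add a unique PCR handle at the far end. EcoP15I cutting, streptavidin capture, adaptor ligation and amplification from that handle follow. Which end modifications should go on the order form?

Here too, a reactive step meets more than one potential target, and any exposed target risks becoming a counterfeit product. The copying enzyme takes the place of the base, and the primer's free end may be the vulnerable spot. If the enzyme switches templates there, a plausible but untested idea, primer sequence acquires everything needed to pass as a tag. Biotinylating only the switching oligo, the natural choice, can therefore waste reads.

Order both oligos with 5′ biotin-TEG, which is biotin on a flexible spacer. On the oligo-dT primer it suppresses such byproducts, although supporting evidence is limited. Unlike a chemist's protecting group, it also sticks to the capture beads, bringing poly(A) ends along. Keep the handle exclusive to the switching oligo, so that about twelve final PCR cycles should enrich only the intended end.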